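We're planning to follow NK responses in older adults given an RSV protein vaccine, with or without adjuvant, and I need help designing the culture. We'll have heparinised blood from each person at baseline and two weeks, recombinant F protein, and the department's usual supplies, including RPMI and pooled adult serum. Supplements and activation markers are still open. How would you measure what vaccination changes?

Age-related differences between people might seem the main obstacle, but everyone serves as their own control.

What catches my attention is that your target is something nearly everybody has encountered, including the people who supply your reagents. Material from them can provide a ready-made response, identical at every time point, which leaves little trace of the intervention in the readout.

The pool will almost certainly contain anti-F IgG, and I suspect that it could make your vaccine look weaker than it is. In influenza assays, pooled serum supports CD107a and CD25, and both can barely move after vaccination. There, CD25 depends on IgG and type I interferon, while blocking IL-2 has no detectable effect. Not all labs' results agree, and RSV needs its own check.

Pass half of one serum lot through protein G, verify depletion by anti-F ELISA, and compare the halves at 10% in 18-hour cultures. If CD107a and CD25 drop while IFN-γ holds, adopt IFN-γ for cellular changes, stratifying by cytomegalovirus serostatus. Keep the participants' plasma for a separate CD107a assay, testing both visits on the same baseline cells and analysing the adjuvanted and unadjuvanted groups apart.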